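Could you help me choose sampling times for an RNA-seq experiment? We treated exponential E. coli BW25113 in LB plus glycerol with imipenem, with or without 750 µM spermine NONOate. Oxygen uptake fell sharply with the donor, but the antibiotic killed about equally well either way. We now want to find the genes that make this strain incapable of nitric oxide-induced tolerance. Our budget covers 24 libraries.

Repeat that dose in minimal salts with 0.4% glucose before sequencing anything. Your strain may be perfectly capable of tolerance. Killing apparently requires proton motive force, which cells in LB can retain despite reduced oxygen uptake.

Grow and treat cultures in both media, with untreated, donor, imipenem and combined arms. Include nonlethal CCCP, about 50 µM, with and without imipenem as your positive control. After 15 minutes of donor exposure, measure depolarization with 1 µM DiSC3(5). If protection and depolarization are greater in minimal medium, redesign the sequencing around that medium difference.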